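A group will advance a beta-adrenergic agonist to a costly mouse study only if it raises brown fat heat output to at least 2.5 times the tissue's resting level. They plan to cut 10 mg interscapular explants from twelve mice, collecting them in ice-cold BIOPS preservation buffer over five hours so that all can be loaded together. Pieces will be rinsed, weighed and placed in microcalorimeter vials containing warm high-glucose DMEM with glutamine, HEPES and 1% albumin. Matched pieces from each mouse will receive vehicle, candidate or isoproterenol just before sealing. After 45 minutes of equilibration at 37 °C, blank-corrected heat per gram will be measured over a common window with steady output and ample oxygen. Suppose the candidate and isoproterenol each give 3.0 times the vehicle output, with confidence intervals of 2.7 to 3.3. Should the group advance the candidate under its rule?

The interval of 2.7 to 3.3 clears the threshold, so sampling noise is not my main worry. Matched pieces account for differences between mice, blanks remove heat from the medium, and a steady window with ample oxygen argues against settling artefacts or suffocation. I accept that the candidate triples the output of these explants. The rule, however, concerns the tissue's resting level, and I have only the vehicle pieces to represent it.

Those pieces will have spent up to five hours in ice-cold BIOPS. That buffer imitates the inside of a cell, with very little free calcium, and is designed to preserve mitochondria for work on permeabilised tissue. Intact cells held cold in it can lose their normal ion gradients and slow their energy-consuming work, and 45 minutes of warmth may not restore them. Steady output could simply mean a stable, depressed state. Meanwhile, well-preserved mitochondria could still produce a large burst of heat once an agonist activates UCP1.

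How much would that matter? If fresh tissue rests at 100 units and reaches 225 with the drug, the candidate fails. If storage lowers the resting output to 70 and the stimulated output to 210, I measure exactly 3.0. With stimulated output unchanged, a baseline loss of only about 17 percent is enough to make 2.5 look like 3.0. Isoproterenol cannot reassure me, because its ratio rests on the same denominator, and twelve mice merely make a shared bias more precise.

Storage could instead blunt receptor signalling and make the candidate look worse than it is, so I cannot be sure of the direction. I am confident that the compound is active, but the margin is small enough for handling to decide the verdict, and checking costs far less than the mouse study.

I would not advance it yet. I would repeat the three treatments on explants loaded promptly into warm medium, staggering the dissections to avoid cold storage, and advance the candidate if it reaches 2.5 times that fresh baseline.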